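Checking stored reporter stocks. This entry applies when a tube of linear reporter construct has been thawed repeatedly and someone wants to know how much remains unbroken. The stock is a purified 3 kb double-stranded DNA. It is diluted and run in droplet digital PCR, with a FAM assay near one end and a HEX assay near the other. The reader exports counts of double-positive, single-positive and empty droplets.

1. Confirm the template type. With RNA, either one-step or two-step reverse transcription can make whole molecules look broken, and because labs' results vary, both need checking on RNA of known integrity. This stock is DNA and is never reverse transcribed, so ordinary linkage analysis applies.
2. Pipette gently to avoid shearing, and keep positive droplets below 20% to limit chance sharing.
3. Run fresh full-length DNA alongside to establish the background. Under about 6% partial patterns is achievable.
4. Calculate A = −ln(FAM-negative fraction), B = −ln(HEX-negative fraction) and T = −ln(empty fraction). Linked copies per droplet are L = A + B − T, which discounts ends that met by chance.
5. Report L divided by the mean of A and B as the intact fraction. This describes only the span covered by the two assays, since breaks outside it go unseen.
6. Read a clear drop below the fresh control as real damage, and replace the stock. No cDNA step exists to explain it away.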